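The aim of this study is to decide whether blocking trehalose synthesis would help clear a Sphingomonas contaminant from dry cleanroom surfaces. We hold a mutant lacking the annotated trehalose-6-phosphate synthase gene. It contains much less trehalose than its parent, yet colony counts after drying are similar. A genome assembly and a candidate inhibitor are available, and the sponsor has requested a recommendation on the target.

Rationale: The existing mutant cannot exclude the target. A paralog supplying little cellular trehalose might determine survival, in which case the inhibitor could succeed despite this result.

Strains: We will inventory synthase paralogs and other trehalose pathways by protein similarity, then disrupt each. Every mutant will undergo both trehalose measurement and drying, with no exclusion for normal sugar content. Combined mutants will follow if single losses leave survival intact. Passage histories and colony variants will be matched.

Treatment: After verifying inhibition of each purified isoform, we will give all strains vehicle or a dose that leaves growth unaffected.

Model: We will fit log survival = genotype + treatment + genotype × treatment by two-way ANOVA, with Tukey comparisons. A copy is implicated if its mutant resembles the treated parent and loses no more viability when treated, with counts above the detection limit. Continued sensitivity indicates another target.

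Decision: Rejection requires covering every copy. Reports from other groups disagree, and the pattern may not apply here, so we will test any assignment with a second allele.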